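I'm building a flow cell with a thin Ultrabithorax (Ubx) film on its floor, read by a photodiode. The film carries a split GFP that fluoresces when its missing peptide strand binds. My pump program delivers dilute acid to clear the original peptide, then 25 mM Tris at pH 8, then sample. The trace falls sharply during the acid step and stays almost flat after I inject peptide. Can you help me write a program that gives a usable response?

The most important change is to carry high salt through stripping and refolding. Acid drives peptide out, but when your dilute Tris arrives, negative residues around the vacant site probably attach to the positively charged Ubx. Flow cannot deliver peptide to a covered site, and a film presents the same charges as a fiber.

If you can recast the film, use 10% fusion protein and 90% plain Ubx to limit fluorescent oligomers, and keep it thin. Record its untreated signal. Then make four solutions, each with 50 mM Tris and 50 mM NaH2PO4, and allow 10 minutes of contact apiece.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Flush at pH 8.75 with 0.3 M NaCl. This one brief drop in salt is intentional.
3. Refold at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear the SDS.
4. Run that solution again with 20 mM imidazole.

Fill the cell with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, stop the pump and leave it overnight at 25°C. Run a matching cell without peptide. Read both in the same buffer and divide each reading by its untreated value, correcting for film quantity with Ubx's blue fluorescence if your optics allow.

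Next, vary the high-salt solutions together from 0.5 to 1.5 M in 0.25 M increments, and select the largest ratio of peptide cell to blank. Expect 0.5 M to leave both dark and 1.5 M to leave both bright, possibly from retained peptide. The best setting is likely 1.0–1.25 M. Detergents give a modest improvement but cannot replace the salt.

These conditions have only thin support, from fibers, and the blocking explanation is an inference. Check the response and repeated cycling in your own cell.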